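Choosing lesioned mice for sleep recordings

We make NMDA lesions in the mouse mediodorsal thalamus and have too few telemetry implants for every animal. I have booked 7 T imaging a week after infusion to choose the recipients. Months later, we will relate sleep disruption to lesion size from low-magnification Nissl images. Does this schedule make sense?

Best answer: Try scanning much earlier. In rats at 7 T, T2 brightness is greatest at one hour, minimal after vehicle or failed infusions, and faint within a week. It spans around five times the final damage, so use it only to pick recipients.

Measure damage as summed NeuN-negative area times section spacing. Glia obscure Nissl borders, hiding about half the lesion at low magnification, and estimates fall further after months.

The rat evidence is limited and mixed. First scan pilot NMDA and vehicle mice at one and three hours, then derive your threshold from their histology.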